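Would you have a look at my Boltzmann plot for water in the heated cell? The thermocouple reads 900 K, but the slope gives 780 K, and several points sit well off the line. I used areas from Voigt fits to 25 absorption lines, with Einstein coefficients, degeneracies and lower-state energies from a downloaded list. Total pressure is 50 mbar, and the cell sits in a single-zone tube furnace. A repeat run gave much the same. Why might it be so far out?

My best bet is cooler gas at the cell ends, since a single-zone furnace can easily put the path average 120 K below the centre. The outliers may have a separate cause. Plot the residuals against lower-state energy and check these in turn.

1. A temperature gradient gives smooth curvature, steepest at low energy. Move a thermocouple along the tube to confirm it. The cure is a shorter cell, or evacuated inserts that confine the sample to the hot zone.

2. Room-air water lifts the lowest-energy points and adds broad pedestals beneath your narrow lines. Look for it with the cell evacuated, then purge the external path.

3. Wrong weights can separate ortho and para lines by ln 3, or 1.10. HITRAN degeneracies already include nuclear spin. Plot ln(area × ν²/(gA)) using the upper-state g, for a slope of −1.4388/T with energies in cm⁻¹. Correct for stimulated emission if you're working below about 2500 cm⁻¹.

4. Blends put individual points high, while saturation puts strong lines low. Use absorbance areas, allow for the instrument line shape, and check HITEMP for hidden neighbours.

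If you can't alter the cell, refit using only clean lines with lower-state energies above roughly 1500 cm⁻¹, which favour the hot centre and should read nearer 900 K.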